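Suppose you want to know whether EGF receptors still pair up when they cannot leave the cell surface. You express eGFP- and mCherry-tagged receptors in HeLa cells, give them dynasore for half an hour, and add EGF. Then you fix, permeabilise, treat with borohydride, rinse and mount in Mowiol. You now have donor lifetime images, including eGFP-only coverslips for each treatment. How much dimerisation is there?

Before you divide one lifetime by another, ask where the photons came from. Dynasore itself glows green and red. It can survive everything you just did and spread through the Mowiol, dragging eGFP's apparent lifetime from about 2.0 to 0.7 ns. That looks like 65% FRET, when dimers might give 10%.

Won't your treated eGFP-only coverslips cancel it? Not reliably. You measure roughly (1 − f)τcell + fτdrug, and f, the drug's photon share, changes with expression and quenching.

So test first, because the evidence here is limited and your washes may behave differently. Take empty coverslips, untransfected cells and donor-only cells through to mounting, with drug or vehicle. Look at both channels, unmasked. Does the space between cells glow? Has the donor-only lifetime dropped? If so, switch to knockdown or an inhibitor that passes these blanks. Where drug light dominates, call FRET unmeasurable.

Finally, excite the donor with polarised light and measure acceptor anisotropy. Real transfer lowers it. If it rises while lifetime falls, you probably have an artefact.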